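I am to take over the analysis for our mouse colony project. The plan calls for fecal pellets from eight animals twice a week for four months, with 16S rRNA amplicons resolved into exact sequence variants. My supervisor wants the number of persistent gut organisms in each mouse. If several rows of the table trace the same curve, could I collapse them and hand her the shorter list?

A bacterial genome often carries several 16S copies, usually about 99% identical to one another. That means my rows could overcount organisms, but it also gives me a yardstick for which rows could plausibly share a cell.

Curves alone won't tell me. On the human tongue, some variants from entirely different families rise and fall nearly in unison. I can't assume that carries over to mouse gut, but if it does, collapsing rows would delete real organisms from my count.

I'll start by correlating variants within each mouse, using both counts and proportions. That gives me a shortlist and nothing more.

The real work is the genome search. I'll classify each shortlisted sequence against a curated reference such as SILVA, then BLAST it against whole genomes of the assigned taxa and their close relatives. For every genome, I'll write down each variant's best full-length hit. A database with one sequence per species would hide the very copies I need to see.

If the two variants fit different taxa, and each fits the other's genomes far worse than those genomes' own copies fit each other, they stay apart. Anything below about 90% is clearly poor. I'll note that they covary without saying why.

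If one genome has both, I'll plot their read ratio across dates. Staying near that genome's copy ratio earns a provisional merge. Drift beyond counting and technical noise, or a pellet rich in only one, means I keep both rows.

If they're similar and no genome has both, the pair stays open. Our mice could carry unsequenced strains, and draft assemblies often collapse copies. The same goes for close pairs without sequenced relatives.

I have no error rate to quote for this procedure, so I'll request sequenced isolates if an open pair becomes critical. My supervisor will get two counts per mouse, with open pairs joined and split.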